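Wastewater analysts naturally take the disappearance of dissolved carbon to mean that sludge microbes have consumed a test polymer. Carbon can also leave solution without being metabolised, probably as fragments clinging to sludge or glass, so biodegradation is overstated.

Cell biologists make a similar leap when they score non-infectious virus-like particles by how much of the shell protein Gag spins down. Defective Gag can sediment without forming recognisable particles, probably riding on shed membrane. In each assay, several routes lead to one number, but only one gets the credit.

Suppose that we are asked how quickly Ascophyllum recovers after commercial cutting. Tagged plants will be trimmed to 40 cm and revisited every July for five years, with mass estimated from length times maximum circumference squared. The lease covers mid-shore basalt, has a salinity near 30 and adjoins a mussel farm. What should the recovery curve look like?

Bundle thickness is another number with more than one source, and attributing it wholly to one exaggerates that source. Mussels settling in the regrowth would count as seaweed, just as stuck carbon counts as consumed and stray Gag as particles. After a strong settlement, expect the curve to reach its pre-cut level too soon, inviting a premature second harvest.

Maximum girth calibrates best, but cannot be rescued by cleaning, because separating byssus-bound shoots tears off regrowth. Accept the weaker fit of a basal measurement from the outset:

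1. Measure length from holdfast to longest tip.
2. Tape all shoots together 2–3 cm above the holdfast, keeping height and tension constant. Leave tangles alone.
3. Measure about 200 plants outside the plots identically, including previously cut ones, then harvest, clean and weigh them.
4. Fit ln(mass) against ln(length × basal circumference), back-transform with a bias correction, and follow recovery as plot totals.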